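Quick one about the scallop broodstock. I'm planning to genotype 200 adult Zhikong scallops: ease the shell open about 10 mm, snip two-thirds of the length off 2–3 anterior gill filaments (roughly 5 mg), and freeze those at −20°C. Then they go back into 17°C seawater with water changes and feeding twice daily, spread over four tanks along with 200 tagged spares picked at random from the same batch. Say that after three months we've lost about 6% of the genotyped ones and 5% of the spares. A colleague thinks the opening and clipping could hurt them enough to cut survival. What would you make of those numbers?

I'd read those numbers as showing no sign that the sampling reduces survival, and I'd go ahead with it. You would have lost 12 genotyped scallops and 10 spares, and a gap of two animals is well within chance. Fisher's exact test would give a p-value of roughly 0.8.

Your colleague's concern is reasonable in principle, since forcing a shell can tear the adductor or damage the hinge, and a wound can become infected. But your comparison tests exactly that. The spares were picked at random from the same batch and share the tanks, water and feeding, so any deaths caused by opening and clipping would appear as an excess over their 5%. Serious injury should mostly kill within days to weeks, so three months is long enough to see it. The procedure is also mild: about 10 mm is a modest gape for an adult, and 5 mg is a tiny share of the gill, leaving feeding and respiration essentially intact.

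The estimated extra mortality is one percentage point, with a rough 95% interval from 3.5 points lower to 5.5 points higher. You can't exclude a cost of a few percent, but a substantial one doesn't fit these counts. Tell your colleague that survival was 94% with the biopsy and 95% without it, and plan on having about 188 genotyped adults to choose your breeders from.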